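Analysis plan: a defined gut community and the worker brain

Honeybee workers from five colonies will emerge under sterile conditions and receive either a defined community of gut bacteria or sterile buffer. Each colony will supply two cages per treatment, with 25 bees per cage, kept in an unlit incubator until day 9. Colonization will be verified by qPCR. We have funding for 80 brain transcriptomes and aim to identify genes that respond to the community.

No brain will be chosen until its donor's maturation state is known. Caged workers of equal age separate into nurse-like and forager-like states by day 8, and state can distinguish some ten times as many brain genes as colonization. Cages differ widely in composition, so matching age alone could yield false effects or obscure true ones.

Collection. We will randomly take twelve bees per cage. Source hives will provide reference nurses with pollen-filled guts and returning pollen foragers. Bodies and guts will be weighed, and a blinded dissector will rate hypopharyngeal glands from 1 (degenerated) to 5 (fully developed). Gutted thoraxes and abdomens will be stored at −80°C, neither washed nor homogenized.

Chemistry. Cuticular extracts, made in hexane for ten minutes and concentrated to about 100 µL, will undergo GC–MS in treatment-balanced runs. We will exclude failed extractions, non-hydrocarbons, compounds consistently under 0.1%, and compounds occurring in less than half the samples of each treatment. Relative abundance will equal peak area divided by total hydrocarbon peak area.

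Classification. Profiles will be clustered by Ward's criterion on Euclidean distances and labeled by the positions of reference bees. We will check for separation in a Bray–Curtis ordination and for lower average weights and gland ratings among forager-like bees. Intermediate classes will be permitted.

Selection. States will be tabulated by cage and treatment. A binomial mixed model of all classified caged bees, with cage nested in colony as random effects, will test whether colonization changes state. If so, brains will be drawn randomly, since matching would discard part of the effect. If not, we will balance states across treatments, or use only the commoner state if either treatment has fewer than ten bees of the rarer one.

Expression. We will fit expression ~ treatment + state + batch with the same random effects, omitting state if only one is sequenced. Where both are sequenced, a hypergeometric test will assess overlap between treatment and state genes. Adjustment lacks direct validation, so unadjusted results will also be reported.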